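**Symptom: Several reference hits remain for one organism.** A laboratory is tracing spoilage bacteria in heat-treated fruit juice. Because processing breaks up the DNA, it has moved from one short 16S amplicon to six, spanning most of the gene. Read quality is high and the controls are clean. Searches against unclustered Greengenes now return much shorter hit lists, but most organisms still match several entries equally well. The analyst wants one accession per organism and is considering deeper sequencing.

**Likely cause:** The tied entries are identical wherever the assay reads them. In such a crowded reference, six regions covering about 80% of the gene make only around 40% of entries unique. Candidate lists can shrink enormously without shrinking to one.

**Check:** Run in silico PCR across the reference with about two mismatches allowed per primer. Keep only sequenced, non-primer bases. Group entries that match in every region, with non-amplification as its own state. Count the fraction that amplify and are alone, since the rough figure above comes from one panel and may not fit yours. Then see whether the tied hits share a group.

**Action:** If they do, more reads cannot separate them. Fit abundances jointly across regions and report the group. Express the remaining ambiguity as exp(−Σ q ln q), where q gives the candidates' frequencies scaled to sum to one. Before ordering another primer pair, repeat the grouping with it included to see whether it helps. If all members share a genus or species, that name may already answer the spoilage question.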